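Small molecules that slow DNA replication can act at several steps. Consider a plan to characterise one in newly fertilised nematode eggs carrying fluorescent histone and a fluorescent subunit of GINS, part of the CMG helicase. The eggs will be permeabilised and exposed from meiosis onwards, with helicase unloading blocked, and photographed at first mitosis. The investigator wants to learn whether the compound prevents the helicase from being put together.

A mitotic photograph cannot establish such a block. In the first cycle of C. elegans, depleting SLD-2 can leave mitotic chromosomes nearly bare of CMG even when unloading is prevented. Nevertheless, GINS and CDC-45 are recruited in those embryos, and the step that SLD-2 serves is activation. A compound that inhibits activation might leave the same picture.

Record both fluorescent channels in each egg from meiosis II until division. Keep unloading blocked throughout, and compare the compound with solvent alone, with depletion of the assembly factor DNSN-1, and with depletion of SLD-2. Check that the two depletions are distinguishable in the early frames.

When treated eggs gain GINS and subsequently lose it, abandon the endpoint. The condensed chromosomes of the female pronucleus may provide a better measure. If they open late and hold GINS while they wait, the evidence favours an activation block. If they open late without GINS, despite normal MCM-2-7 loading, it favours an assembly block.

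Weak EdU labelling accompanies either defect. Classify the compound as blocking activation only when reduced early labelling coincides with bound GINS and CDC-45.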